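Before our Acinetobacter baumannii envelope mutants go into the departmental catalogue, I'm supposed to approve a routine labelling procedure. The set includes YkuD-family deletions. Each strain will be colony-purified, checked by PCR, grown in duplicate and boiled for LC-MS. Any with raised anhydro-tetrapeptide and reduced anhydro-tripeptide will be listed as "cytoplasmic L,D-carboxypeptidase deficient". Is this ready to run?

The label names a particular step, while the evidence is a waste stream with a history. Changing what gets broken down changes the waste, with no fault needed in its later handling.

Here the waste comes from the wall, so a strain lacking the periplasmic L,D-transpeptidase, which makes the wall's tripeptide stems, would meet our criterion too. We would overcount carboxypeptidase mutants, and borrowers would inherit the mistake.

I won't approve it yet, as the shift has two possible origins. Flagged strains can be listed as "altered turnover-product balance". For the specific label, I'll require abundant UDP-MurNAc-tetrapeptide in the extract and retained 3-3 links in digested sacculi. I'll also require that the anhydro-tetrapeptide difference from the parent disappear once both lack the importer AmpG. Undetectable UDP-tetrapeptide, a wall stripped of 3-3 links and a difference that survives blocked import will point to the transpeptidase instead.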